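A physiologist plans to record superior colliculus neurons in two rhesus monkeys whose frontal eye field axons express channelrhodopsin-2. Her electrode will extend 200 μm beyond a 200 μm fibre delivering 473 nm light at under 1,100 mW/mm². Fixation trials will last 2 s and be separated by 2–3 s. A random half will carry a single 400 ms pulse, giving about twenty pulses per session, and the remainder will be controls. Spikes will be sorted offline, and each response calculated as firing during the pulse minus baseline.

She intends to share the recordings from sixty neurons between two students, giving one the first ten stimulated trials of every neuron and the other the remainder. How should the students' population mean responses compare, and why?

Because the students get the same neurons but early versus late trials, their means will differ systematically only if something accumulates during a session.

The main candidate is channelrhodopsin desensitisation, together with depression at the stimulated terminals. A bright 400 ms pulse causes both, and recovery takes seconds to tens of seconds. Here pulses arrive about nine seconds apart on average, and at least about four, so recovery should be substantial, if sometimes incomplete. Any shortfall should settle within the first pulse or two, leaving nearly all of both students' trials in the same state. Even if the first response were 50% larger than the rest, it would raise the first student's mean by only 5%. Averaging over 400 ms also emphasises the plateau current, which depends less on history than the initial peak.

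Heating or light damage could also build up. The maximum output is about 35 mW, which can warm tissue transiently, but the light is on only 4–5% of the time, for eight seconds in total. Most heat will disperse between pulses, making progressive impairment unlikely.

Finally, isolation or alertness could drift, but forty trials take only about three minutes. Baseline subtraction removes additive drift, and what remains would need a consistent direction across sixty neurons to matter.

The students should therefore get essentially the same population mean, within trial-to-trial noise, because each samples the same cells under nearly steady conditions. The first student's value might be a few percent higher, but I would expect no substantial rundown.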